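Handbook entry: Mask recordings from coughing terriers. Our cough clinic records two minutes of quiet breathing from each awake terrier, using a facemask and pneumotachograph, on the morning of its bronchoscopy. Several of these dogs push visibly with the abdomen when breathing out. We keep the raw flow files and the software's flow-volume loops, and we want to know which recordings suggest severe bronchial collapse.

Severe collapse can produce a quick early exhalation followed by a long trickle, often without scooping the loop.

1. Plot flow and remaining volume against time, because the trickle moves too little air to stand out against volume.
2. End expiration at the next sustained inspiration, because noise can cross zero earlier.
3. Divide the time from flow falling below 25% of peak until expiration ends by total expiratory time, because duration reveals the trickle.
4. Flag fractions above 0.14, but check against blinded bronchoscopy, because this cutoff is provisional.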